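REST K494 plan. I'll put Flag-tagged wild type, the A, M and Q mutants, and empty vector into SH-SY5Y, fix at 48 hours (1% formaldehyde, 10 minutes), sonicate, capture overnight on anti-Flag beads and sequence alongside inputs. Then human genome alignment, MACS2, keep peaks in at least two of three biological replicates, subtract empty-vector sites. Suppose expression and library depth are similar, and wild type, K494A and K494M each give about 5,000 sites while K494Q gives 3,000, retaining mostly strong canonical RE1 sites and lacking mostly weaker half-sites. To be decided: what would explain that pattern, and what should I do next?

Let's start with what formaldehyde ChIP needs. It works best on proteins like histones, which stay on DNA and offer plenty of reactive lysines. We are removing a lysine, so could we be losing crosslinking while binding stays intact? For that to explain the result, K494 would have to supply a large share of the crosslinks. But REST has many other lysines, and A and M remove this one just as Q does while keeping all 5,000 sites. We can dismiss that explanation, and any formaldehyde damage to the Flag tag should likewise be shared by all four proteins.

Next, peak calling turns a continuous signal into yes or no. REST binds full RE1 elements tightly and half-sites more weakly, so a modest general drop in enrichment would remove half-sites first. We therefore don't need a change in sequence specificity to lose 2,000 peaks. A poor immunoprecipitation could do the same, but it would have to recur for Q while sparing the other constructs. With similar expression and depth, and peaks required in two replicates, a property of the Q protein is more likely.

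What would that property be? K494 lies beyond the DNA-binding zinc finger cluster, so altered conformation, partner binding or nuclear availability is more plausible than altered base recognition. All three substitutions remove the positive charge, so charge loss alone doesn't explain it. Glutamine might be mimicking acetylation, but this experiment doesn't establish that.

Our best reading is that K494Q modestly weakens REST's chromatin occupancy, with strong RE1 sites staying detectable and marginal half-sites dropping below threshold. Next we should compare read counts across the union of peaks, asking whether half-sites fall more than canonical sites of equal starting strength. We would confirm several retained and lost sites by spike-in ChIP-qPCR, check nuclear protein levels, and measure nearby gene expression. Binding titrations on both motif types and mass spectrometry for K494 acetylation would then address the mechanism.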